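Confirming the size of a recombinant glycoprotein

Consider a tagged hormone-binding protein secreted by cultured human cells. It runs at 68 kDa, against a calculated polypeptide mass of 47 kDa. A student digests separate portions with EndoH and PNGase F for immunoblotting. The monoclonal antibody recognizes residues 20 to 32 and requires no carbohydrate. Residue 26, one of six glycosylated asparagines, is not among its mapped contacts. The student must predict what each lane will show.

Although removing sugars might seem certain to improve access, the PNGase F lane may be empty. Always compare occupied sites with the entire epitope. Here the enzyme changes residue 26 to aspartate, and a negative charge beside the contacts may prevent binding. EndoH retains the asparagine, so its product may remain detectable.

Predict protein at 47 kDa that the antibody might miss. Few observations support this caution, and its mechanism remains unproven, so stain the digests and blot for the tag. Positive results from both identify an empty lane as failed recognition.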